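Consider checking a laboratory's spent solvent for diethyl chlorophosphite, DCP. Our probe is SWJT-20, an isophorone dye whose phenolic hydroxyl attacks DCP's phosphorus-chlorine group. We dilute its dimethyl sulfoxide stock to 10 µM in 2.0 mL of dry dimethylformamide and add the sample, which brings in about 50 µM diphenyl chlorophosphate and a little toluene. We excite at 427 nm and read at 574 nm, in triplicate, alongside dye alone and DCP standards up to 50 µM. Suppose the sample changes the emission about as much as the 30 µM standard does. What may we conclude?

Let's put the amounts side by side. In 2.0 mL we have 20 nmol of dye, while the 30 µM standard supplies 60 nmol of DCP. Our sample brings 100 nmol of diphenyl chlorophosphate, a fivefold excess over dye, before we count any DCP.

That compound also has a reactive phosphorus-chlorine bond, so the same phenol can attack it, giving a capped dye likely to have similar emission. Phosphorus(V) chlorides generally react more slowly than chlorophosphites, but the phenoxy groups make this one a good phosphorylating agent. To ignore it, we would need only a few percent of the dye to react before reading, whereas consuming just a fifth of the chlorophosphate would cap all of it. We have no grounds to assume that much selectivity. Even dry DMF holds roughly millimolar water, and hydrolysis would release acid that may itself shift the dye's phenol-phenolate balance and emission.

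Could something like triethyl phosphite interfere too? It lacks the chloride leaving group, should react far more slowly under these conditions, and is not known to be present. A little toluene is similarly unreactive and does not absorb at 427 nm. Neither competes with the interferent we know we have.

We also need to watch the dye running out. The 30 µM standard already provides three equivalents, so if the curve has flattened there, matching it only tells us that most of the dye has responded.

We may conclude that the sample contains something that changes the probe, but we cannot report 30 µM DCP, or even that DCP is present. The diphenyl chlorophosphate could plausibly explain the whole response. We should run 50 µM of it with toluene at the same reading time, with and without a DCP spike. To identify DCP, we can use phosphorus NMR on the undiluted waste, where it appears near +165 ppm, far from the chlorophosphate near −5 ppm.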